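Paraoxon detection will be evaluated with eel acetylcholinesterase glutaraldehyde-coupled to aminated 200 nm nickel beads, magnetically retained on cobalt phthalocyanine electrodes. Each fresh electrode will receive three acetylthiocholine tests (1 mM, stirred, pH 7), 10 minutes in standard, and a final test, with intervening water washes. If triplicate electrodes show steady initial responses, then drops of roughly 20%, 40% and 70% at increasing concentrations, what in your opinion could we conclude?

If these drops turned out not to be inhibition, I would look first at the interval between the third and fourth tests, since beads or enzyme lost there would also lower the current. Your initial tests don't include that ten-minute soak, but they do include the stirring and rinsing, which are the main mechanical stresses. Loss would have to be negligible through three cycles, then suddenly reach 20 to 70%, and track the paraoxon concentration across separate electrodes. With covalently coupled enzyme on magnetically held beads, that is very unlikely. Using fresh electrodes also prevents accumulated wear from masquerading as a concentration series. Electrode fouling by thiocholine products should likewise have shown up as a decline in the first three responses.

The other thing those tests can't see is the liquid carrying the standard. If organic solvent rose along with paraoxon, it could contribute a graded effect. However, it would have to cause substantial inactivation that survived a water wash, which is implausible at the trace solvent levels of ordinary aqueous standards. Paraoxon, by contrast, needs no activation and phosphorylates the active-site serine, so its inhibition should persist through washing. A ten-minute vehicle blank would measure any small contribution from solvent or soaking, and you would need one anyway to set a detection limit.

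I would conclude that the sensor detects paraoxon through concentration-dependent inhibition of the immobilised acetylcholinesterase, giving about 20%, 40% and 70% inhibition after ten minutes under your conditions. Half inhibition lies between your middle and highest standards, and the points provide a preliminary calibration over that range. They don't yet establish a detection limit or performance in real samples, where other cholinesterase inhibitors would also give a response.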